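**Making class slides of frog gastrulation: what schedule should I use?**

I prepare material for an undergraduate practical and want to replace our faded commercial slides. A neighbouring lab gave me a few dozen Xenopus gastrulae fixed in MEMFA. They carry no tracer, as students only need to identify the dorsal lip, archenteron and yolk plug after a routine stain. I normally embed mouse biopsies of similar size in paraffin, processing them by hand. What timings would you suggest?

**Best answer:** A biopsy schedule keeps xylene short to prevent hardening, but it goes by size and overlooks yolk, which may need far longer to give up its alcohol. Yolky embryos are reported to slice better when cleared overnight.

Use 70% ethanol for a full day, then an hour of absolute ethanol and an hour of absolute isopropanol. Follow with 12–16 hours of pure xylene and a single hour in wax at 65°C.

The evidence is informal, so try a handful and inspect the yolk plugs. Crumbling alone does not mean you overdid the xylene.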